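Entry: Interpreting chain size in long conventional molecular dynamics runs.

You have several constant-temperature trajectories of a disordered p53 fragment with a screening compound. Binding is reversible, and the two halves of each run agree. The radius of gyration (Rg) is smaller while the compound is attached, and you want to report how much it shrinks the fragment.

Simulate the fragment alone, matching force field, box, temperature and length, and report Rg(bound) − Rg(alone) with blocking errors combined in quadrature. Unbound frames can be roughly 1 Å too expanded even when convergence checks pass, which can account for all the shrinkage. This offset is not established for every system, so check your unbound frames against the new run. Also map Rg jointly with helicity and compare compact helical populations, which can rise without changing mean size. Without the ligand-free run, leave the compound's effect undetermined.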